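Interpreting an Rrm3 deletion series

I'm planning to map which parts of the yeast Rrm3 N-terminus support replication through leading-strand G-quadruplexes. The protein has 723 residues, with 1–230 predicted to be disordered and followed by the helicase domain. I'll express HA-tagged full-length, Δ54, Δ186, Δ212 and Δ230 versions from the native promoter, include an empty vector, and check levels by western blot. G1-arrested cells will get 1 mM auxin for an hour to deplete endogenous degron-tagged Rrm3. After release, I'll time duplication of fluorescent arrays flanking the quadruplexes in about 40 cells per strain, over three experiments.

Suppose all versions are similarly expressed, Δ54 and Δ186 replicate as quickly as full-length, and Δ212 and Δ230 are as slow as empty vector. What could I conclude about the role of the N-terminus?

Full-length Rrm3 and empty vector define complete rescue and no rescue. Δ186 rescues fully, so the first 186 residues are dispensable in this assay. Removing another 26 abolishes rescue, and similar expression excludes a shortage of protein.

Could the longer deletions simply have broken the motor? They would have to disturb the folded helicase core. That is conceivable for Δ230, which ends at the predicted boundary, but the mapping rests on Δ212, which keeps the entire domain plus about 18 predicted disordered residues before it. Pif1-family helicase cores generally remain active without their N-terminal extensions, and normal protein levels give no hint of destabilisation. A broken motor is therefore unlikely, although you haven't measured catalysis directly.

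You could conclude that the disordered N-terminus is needed for Rrm3 to support replication through leading-strand G-quadruplexes, with a critical element within or overlapping residues 187–212, while residues 1–186 are dispensable. Recruitment to the replisome is a reasonable hypothesis for what that segment does.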